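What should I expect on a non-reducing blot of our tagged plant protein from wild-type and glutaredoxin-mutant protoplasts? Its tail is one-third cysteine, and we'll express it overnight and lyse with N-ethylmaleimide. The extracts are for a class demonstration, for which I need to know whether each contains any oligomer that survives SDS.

A subunit with so many ways to attach can push an assay to the top of its scale, where unequal samples look alike. Here, lightly and heavily crosslinked protein can both run entirely as oligomer, probably because one bond holds a subunit as well as several. Ranking the genotypes could then require graded reduction, extending beyond the usual dose.

But you are asking only whether oligomer is present, and a hidden difference in bond number cannot change that answer.

Expect high bands or a smear in both extracts, perhaps with little monomer. Run your non-reducing blot as planned, with an untransfected control, and transfer the wells too. Specific signal at oligomer sizes means that the extract will serve.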